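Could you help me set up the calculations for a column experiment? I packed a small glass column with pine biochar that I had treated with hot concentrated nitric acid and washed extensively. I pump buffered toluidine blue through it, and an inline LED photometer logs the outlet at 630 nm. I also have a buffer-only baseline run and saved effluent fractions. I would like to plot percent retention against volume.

Scan your early, middle and late fractions on a spectrophotometer first. Subtract spectra of matching dye-free effluent, then compare peak position and shape with the feed. Despite washing, nitric-oxidized biochar can release fragments that apparently bind dye and push its band about 35 nm redward. Your photometer would probably mistake that for retention, and your baseline corrects only the fragments' color. Plot retention only if the spectra match and dye spiked into dye-free effluent reads correctly. If the band has shifted, report that, and quantify the fractions by chromatography validated with spike recovery.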